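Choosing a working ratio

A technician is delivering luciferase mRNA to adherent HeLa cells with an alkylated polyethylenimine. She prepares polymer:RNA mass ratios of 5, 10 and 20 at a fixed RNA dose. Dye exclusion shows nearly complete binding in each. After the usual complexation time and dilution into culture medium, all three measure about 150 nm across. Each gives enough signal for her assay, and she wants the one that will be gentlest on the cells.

Start with ratio 5. With lipid-modified polycations, the lowest ratio can be the most toxic when there is enough polymer to bind the RNA but too little to keep particles dispersed. The resulting micron-sized aggregates probably settle onto cells and raise their dose. Here, however, even ratio 5 measures about 150 nm under working conditions, so that concern does not apply. Extra polymer would mostly add free polycation, which can damage membranes. Take the lowest ratio that binds the RNA and gives adequate expression, and confirm it with a routine viability assay.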